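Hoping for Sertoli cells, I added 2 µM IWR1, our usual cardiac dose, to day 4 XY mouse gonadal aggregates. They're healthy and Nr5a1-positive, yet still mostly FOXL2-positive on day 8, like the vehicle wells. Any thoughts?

My best bet is too little IWR1. Use 20 µM from day 4, with 20 ng/mL BMP4 and 2 ng/mL FGF9, preferably in 10% KSR. These aggregates default to an ovarian fate even when XY, and strong Wnt inhibition can redirect them. Keep the BMP4 despite its pro-ovarian role in embryos, and don't count on extra FGF9 as a substitute.

The minimum effective dose is uncertain, so compare 2, 5, 10 and 20 µM fresh IWR1 with matched DMSO. Keep the early CHIR, which induces Nr5a1, but wash out any CHIR or R-spondin before treatment. On day 8, look for more AMH and less FOXL2, since SOX9 alone can overcount Sertoli cells.

If 20 µM fails, I would suspect these causes:

1. The line has lost its Y, which happens in mouse ESCs, or responds poorly, as C57BL/6 backgrounds can. Check Y retention by genomic qPCR or FISH.
2. Your timing is off. Sry acts within a few hours in vivo, so compare starting on days 3, 4 and 5, watching that earlier treatment doesn't cost you Nr5a1.
3. SOX9 isn't sustained. Adding prostaglandin D2 at about 500 ng/mL may help reinforce it.

To separate these, measure Axin2, Sry and Sox9 daily from days 3 to 8. Unchanged Axin2 after treatment suggests inadequate inhibition, absent Sry points upstream, and transient Sox9 suggests failed maintenance. Include E11.5 XY gonad RNA as a positive control.

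If nothing shifts, try another XY line or inducible Sox9 expression.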